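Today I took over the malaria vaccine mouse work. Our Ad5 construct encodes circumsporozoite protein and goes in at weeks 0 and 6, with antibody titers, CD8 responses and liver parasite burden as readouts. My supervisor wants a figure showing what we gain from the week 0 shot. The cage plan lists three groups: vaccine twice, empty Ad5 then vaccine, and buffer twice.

That middle group cannot stand in for a single dose. Meeting Ad5 beforehand usually dampens or wipes out antibody and CD8 responses to its insert, so my figure would probably exaggerate the gain.

I'll add buffer-then-vaccine cages on the same schedule and plot two doses minus that group, using mean logs. Subtracting that group from the empty-Ad5 mice gives the vector's effect, which I'll estimate separately for titers, CD8 cells and parasite burden. Other labs' findings conflict, and antibodies occasionally go up, so I'll check our direction with two-sided intervals.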